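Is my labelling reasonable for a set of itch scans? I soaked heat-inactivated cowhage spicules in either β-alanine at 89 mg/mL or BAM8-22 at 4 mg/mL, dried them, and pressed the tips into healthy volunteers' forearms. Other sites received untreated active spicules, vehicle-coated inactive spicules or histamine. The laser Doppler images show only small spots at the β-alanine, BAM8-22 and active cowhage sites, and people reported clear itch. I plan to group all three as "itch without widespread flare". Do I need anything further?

Your grouping is reasonable. The case in which it goes wrong is when someone injects cowhage extract and assumes that it will behave like the spicules. Injection produces a broad flare, some ten times the area, and is thought to reach mechano-insensitive C-fibres lying below the spicule tips. People who need a syringe should use β-alanine at 8.9 mg/mL or BAM8-22 at just 0.04 mg/mL.

You delivered all three stimuli on spicules, so that concern does not apply. Your higher concentrations are appropriate for loading spicules, which carry very little material into the skin. There is no reason to dilute them or drop the active cowhage.

Just finish the ordinary analysis. At each site, multiply the pixels exceeding baseline noise by the pixel area and report the largest value after application. About 1 cm² is a sensible starting boundary, checked against your vehicle and histamine images, although a local spot can be a little bigger. Look again at any individual trial that spreads or whose itch never reaches 1 out of 10, and label the rest as planned.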